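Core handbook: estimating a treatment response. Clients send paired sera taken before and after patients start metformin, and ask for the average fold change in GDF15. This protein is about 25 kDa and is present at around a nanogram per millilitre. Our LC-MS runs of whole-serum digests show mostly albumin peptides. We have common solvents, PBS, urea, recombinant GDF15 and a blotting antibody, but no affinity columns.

A reliable fold change requires removing albumin without losing GDF15.

1. Dilute 100 µL of serum with 100 µL of **pure water**. PBS seems protective, but salt makes small proteins precipitate alongside albumin. Omit urea, which may keep albumin dissolved. The solvent already partly unfolds proteins.
2. Mix in 300 µL of acetonitrile to reach 60%, because 50% leaves more albumin.
3. Bath-sonicate for 10 minutes at 20 °C and centrifuge at 12,000 × g for 10 minutes. Vacuum-dry the supernatant, which holds the target. At this concentration, expect to need size exclusion before digestion.
4. Before processing client samples, test 45–70% in five-point steps on spiked serum, because evidence for the salt effect is only qualitative. Stain and immunoblot both fractions, choosing the lowest percentage that clears albumin and retains GDF15. If none does, add more water.
5. Compare intact GDF15 spiked before and after precipitation, since labelled peptides added later miss this loss.
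6. Prepare pairs together in replicate, because single measurements are noisy. Average the patients' log after/before ratios and exponentiate to obtain the fold change.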